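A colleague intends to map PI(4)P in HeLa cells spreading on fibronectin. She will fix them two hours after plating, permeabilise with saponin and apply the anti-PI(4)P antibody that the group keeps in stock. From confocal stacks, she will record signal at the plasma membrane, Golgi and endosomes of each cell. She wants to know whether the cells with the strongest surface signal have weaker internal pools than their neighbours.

The imaging suits the question, but the stain should change. With saponin, the antibody will show the plasma membrane and miss the Golgi. A second coverslip in digitonin would reveal the Golgi and lose the surface, leaving her with no cell in which to compare them.

Purified, dye-labelled SNAP-P4C, a PI(4)P-binding probe derived from SidC, shows all three pools in HeLa cells with one protocol. Its pattern and the antibody patterns come from separate experiments, so the advantage could lie in the probe or in the cells, fixation or staining. She should therefore take over the whole procedure:

1. Warm 4% paraformaldehyde and 0.2% glutaraldehyde in PBS to 37°C, add it, and fix for 20 minutes at room temperature.
2. Rinse twice, then quench with 50 mm-deep dishes or wells fully covered by PBS containing 50 mM ammonium chloride for 20 minutes.
3. Transfer to ice and wash in cold 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂, pH 7.2.
4. Stain on ice for 45–60 minutes in that buffer plus 5% BSA, 0.5% saponin and 500 nM probe.
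5. Give three cold buffer washes.
6. Post-fix in 2% paraformaldehyde in PBS for 10 minutes on ice and 10 at room temperature, then quench, rinse and mount.

Her first run should include a Golgi marker and separate 30-minute treatments before fixation with 100 nM GSK-A1 and 100 nM PI4KIIIβ-IN-10. Against vehicle, these should lower surface and Golgi signal respectively. An absent or unresponsive pool calls for comparison with live cells weakly expressing GFP-P4C, after which fixation or detergent changes are worth trying.

She should avoid staining cells that strongly express a PI(4)P sensor, which can abolish the signal. Detection may also differ between compartments, so a brighter Golgi need not hold more lipid than the surface. I recommend going ahead with the probe and recording all three pools from each stack.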